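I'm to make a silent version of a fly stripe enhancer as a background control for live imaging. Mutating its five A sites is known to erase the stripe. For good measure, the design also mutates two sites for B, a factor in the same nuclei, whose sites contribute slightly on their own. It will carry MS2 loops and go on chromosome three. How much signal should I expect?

I'm assuming that extra damage can only lower output. But when a failure is caused by something left in place, removing that too brings function back. In one mouse infection model, losing either of two T cell subsets reduces survival, while losing both largely spares it, for unknown reasons.

My A mutant might be dark because the B sites repress once unopposed. Then this control would glow, and I'd subtract real transcription as background.

So I can't promise silence, or call either factor an activator. Sites that look mildly helpful can belong to a blocked repressor. Before imaging, I'll stain the wild type, both singles and the double in one batch with a common reference. If the double regains its stripe, I'll infer counter-repression and use the A-only mutant as my control.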